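We label our controls by what we put in, but they behave according to everything they can get. If they obtain the equivalent of our treatment, the comparison shrinks.

Think of frog larvae moved into clean-looking water and given no food. We call them unfed, yet they can fill their guts and pass feces, possibly by swallowing debris or microbes. Growth that we attribute to their yolk may include those meals.

Or think of a purified binding protein, which we call empty. Its true ligand ought to raise its melting temperature, but may do nothing until the protein has been stripped, probably because it picked up ligand inside the cells that produced it. Both labels promise an absence that nobody has checked.

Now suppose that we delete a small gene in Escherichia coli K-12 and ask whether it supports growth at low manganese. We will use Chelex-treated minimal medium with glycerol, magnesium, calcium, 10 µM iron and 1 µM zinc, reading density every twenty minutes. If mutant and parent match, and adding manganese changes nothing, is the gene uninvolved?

Our label here is "manganese-starved". The added manganese is the ligand that seems to do nothing, and iron may be the unnoticed meal. In Staphylococcus aureus, a tenth of this much iron rescues one mutant sensitive to manganese scarcity, probably through enzymes that take either metal. We don't know that E. coli does likewise, but we risk dismissing a gene that we never challenged.

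Stripping once, as with the protein, won't help if we then pour the substitute back. Preculture and assay with manganese, iron and zinc all left out, and restore each separately, starting at 1 µM. Should the parent barely grow, titrate in the least supplement that permits measurement. Look for a defect that manganese corrects, and keep it even if iron does too. Then test specificity by deleting manganese uptake: the mutant should fall further behind its uptake-deficient parent.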